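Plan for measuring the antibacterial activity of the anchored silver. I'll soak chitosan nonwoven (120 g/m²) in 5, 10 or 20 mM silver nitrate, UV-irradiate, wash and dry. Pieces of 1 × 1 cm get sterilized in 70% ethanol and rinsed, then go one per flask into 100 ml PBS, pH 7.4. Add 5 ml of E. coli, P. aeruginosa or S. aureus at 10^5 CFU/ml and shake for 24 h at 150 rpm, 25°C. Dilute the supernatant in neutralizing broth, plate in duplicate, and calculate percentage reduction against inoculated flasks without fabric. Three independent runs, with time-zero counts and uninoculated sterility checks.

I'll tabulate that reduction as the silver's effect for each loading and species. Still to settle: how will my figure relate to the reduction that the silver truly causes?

Let's look at what separates our two flasks. One has silver and chitosan, and the other has neither. Since we plate only the liquid, a bacterium stuck alive to a fibre counts as killed.

Could the support remove enough to matter? We have 12 mg of fabric and about 500,000 cells, or roughly 4,800 CFU/ml. At pH 7.4 chitosan is insoluble and mostly uncharged, so its direct killing should be much weaker than in acid. However, the fibres offer roughly tens of square centimetres of surface, ample for that small inoculum, and shaking brings cells to them for 24 hours. Losses of tens of percent are plausible and could differ between species. The no-fabric flask accounts for starvation in PBS, but cannot reveal this removal.

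That matters for attribution. If, for illustration, bare fabric leaves 30% of the control count and silvered fabric leaves 3%, we would tabulate 97%, although silver reduced the remaining count by 90%. If both leave 3%, we would tabulate the same figure with no added silver effect at all.

So our figure measures the whole composite and will probably overstate silver's contribution, by an amount this design cannot determine. We should add silver-free chitosan taken through the same soaking, UV, washing and ethanol steps, then calculate log10 of its count divided by the silvered-fabric count for each loading and species. Recovering attached cells into neutralizer will help separate killing from capture, and plates without colonies should be reported against the detection limit.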